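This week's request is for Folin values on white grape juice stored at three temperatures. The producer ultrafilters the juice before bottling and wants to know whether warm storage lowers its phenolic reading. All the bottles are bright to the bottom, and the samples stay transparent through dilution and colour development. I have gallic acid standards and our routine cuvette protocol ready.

Clarification lowers a Folin result when it carries off reactive material on particles before the reagent can reach it. With a pulpy juice, even a sonicated one, I would therefore react the suspension and filter just before reading, since either an early filtration or a hard spin could lose a sizeable share.

This product was ultrafiltered before it went into storage, and no haze or deposit has formed since. Nothing precipitates in the assay either. I have no solids to lose and no scattering to remove, so the routine protocol is right.

I will dilute the juice into the calibration range, add Folin reagent and carbonate, incubate every tube equally and read directly at 760 nm alongside standards and reagent blanks. Gallic acid equivalents will come from dilution factor × (blank-corrected absorbance − intercept) / slope. Then I can compare replicate bottles across temperatures. As always, I will note that ascorbate and other reductants respond, so a fall in the warm bottles need not be entirely a loss of phenolics.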